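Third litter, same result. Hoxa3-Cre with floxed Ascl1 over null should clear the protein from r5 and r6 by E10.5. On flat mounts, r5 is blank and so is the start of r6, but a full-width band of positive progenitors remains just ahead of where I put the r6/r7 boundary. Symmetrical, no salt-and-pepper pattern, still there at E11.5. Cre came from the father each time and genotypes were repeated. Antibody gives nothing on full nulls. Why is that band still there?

That band is most likely caudal r6, which the Hoxa3-Cre transgene misses. Although described as an r5/r6 driver, it recombines r5 and only rostral r6, just the territory you have cleared. A symmetrical, solid band fits the edge of a driver's domain, and its persistence at E11.5 argues against leftover protein, since Ascl1 turns over quickly.

The exact edge can vary with reporter and background, and your boundary could be drawn too far back, so check both in one experiment. Cross the same father to a Cre reporter such as Ai14, and stain E10.5 hindbrains for Ascl1 and Hoxb4, whose anterior limit marks r6/r7. A Hoxd4 in situ also works. Ideally, have the reporter in the mutant background, but you can start now by adding Hoxb4 to any spare mutants.

- If the band is reporter-negative and ahead of the Hoxb4 limit, as I expect, it is spared caudal r6, and more litters won't change that.
- If the band is reporter-negative and within the Hoxb4 domain, it is r7 and your deletion has worked as intended. Morphological boundaries are hard to place this far back, especially after flattening.
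- If the band is reporter-positive, Cre may be weak or brief there, enough for a sensitive reporter but not for the Ascl1 allele. This is less likely, as I would expect some mosaicism. Confirm it with an in situ probe confined to the floxed sequence.

Use the otic vesicle, which lies beside r5 and r6, as a rough cross-check, and photograph it in place before dissecting the hindbrain out. Label beside it doesn't establish full r6 coverage.

If caudal r6 is spared, you can describe the mutant as an r5 and rostral r6 deletion, bearing in mind that surviving neurons could come from the band. If you need all of r6, move to MafB-Cre, which covers the whole segment and should clear the band. Validate it with the reporter first, since MafB is also expressed in some differentiated neurons and microglia. The full null will meanwhile tell you whether your cells need Ascl1 at all.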